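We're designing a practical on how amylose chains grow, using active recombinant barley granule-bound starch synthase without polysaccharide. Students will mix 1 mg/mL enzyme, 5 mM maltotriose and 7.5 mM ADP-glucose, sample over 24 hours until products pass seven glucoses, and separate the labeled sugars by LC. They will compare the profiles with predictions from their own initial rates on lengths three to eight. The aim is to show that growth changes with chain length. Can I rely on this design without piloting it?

Yes. With this enzyme and recipe, following maltotriose past seven glucoses is enough to reveal the change. The analysis follows from how each peak forms.

1. Suppose the enzyme is distributive, releasing a chain after every addition. Chains of length n are then extended in proportion to their concentration c(n) and their relative rate k(n).

2. Each extension removes one chain from its own length and adds one to the next. Therefore dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), with only the loss term for maltotriose.

3. The students' initial rates supply k. Expect similar values from three to seven glucoses and nearly triple that at eight. Have them try several values for longer chains.

4. A chain of length n has received n−3 glucoses, so total incorporation is the sum of (n−3)c(n). Comparing model and sample at equal incorporation removes the need to match their clocks. The equation allows only growth, so exclude late samples where chains shorter than maltotriose are increasing.

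5. Early samples involve only the short lengths and look distributive, which is why a brief practical would miss the lesson. Later, seven-glucose chains accumulate and a shallow tail extends to about twenty. The rates through eight do not explain that pattern.

6. Students may take the tail as proof that chains stay bound, but its cause is still unknown. To derive a test, let x be the small fraction of acceptor converted, and let its product react r times faster. That product rises from zero to about x, averaging x/2, so the amount extended again is about r × x × x/2. Dividing by total product x gives rx/2, which vanishes as x approaches zero.

7. Anyone wishing to claim retention must therefore sample an eight-glucose acceptor at several low conversions, subtract starting impurities, and find that the multiply extended fraction extrapolates to a clearly positive value.

Run the practical as designed, and have the class report the length dependence with the mechanism left open.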